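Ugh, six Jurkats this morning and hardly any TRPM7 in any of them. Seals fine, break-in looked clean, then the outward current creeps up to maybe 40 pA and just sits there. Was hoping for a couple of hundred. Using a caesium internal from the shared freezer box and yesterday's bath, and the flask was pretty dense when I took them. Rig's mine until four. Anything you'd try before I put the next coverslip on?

My first suspect is the shared internal. TRPM7 is inhibited by intracellular Mg and MgATP, and a caesium solution made for another experiment could easily hold it at 40 pA.

1. Check the recipe, and if it contains Mg or you can't tell, make a Mg-free one. Use roughly 130 mM Cs glutamate or methanesulfonate, 8 mM NaCl, 10 mM HEPES and 10 mM EDTA, pH 7.2 with CsOH, with no MgATP. EGTA binds Mg poorly, so it won't do the same job.
2. Give it time to dialyse. Keep series resistance below about 10 megaohms and record for eight to ten minutes, since a resealing patch also gives an early plateau.
3. Check the bath recipe. Around 2 mM Ca and 1 mM Mg is fine, and being a day old shouldn't matter. Dropping the Mg should increase the outward current.
4. Pick round, smooth cells, from a less crowded flask if there is one. Split yours now to about 200,000 per mL for tomorrow.

Try two or three cells from the same flask with only the internal changed. If you get a couple of hundred pA, outwardly rectifying and reversing near zero, carry on until four. If they stay small despite good access, make fresh bath and borrow healthier cells, ideally RBL or HEK293 as a positive control.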